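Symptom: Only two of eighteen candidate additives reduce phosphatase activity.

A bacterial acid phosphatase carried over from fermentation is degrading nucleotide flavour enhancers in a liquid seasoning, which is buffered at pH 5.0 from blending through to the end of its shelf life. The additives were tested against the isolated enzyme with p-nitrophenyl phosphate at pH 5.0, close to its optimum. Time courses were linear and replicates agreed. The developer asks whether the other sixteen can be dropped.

Compare the assay pH with the pH at which the additive has to work. Both are 5.0 here, so the screen answers the right question, and the sixteen can be dropped at the concentrations tested.

A short hit list deserves suspicion when an acid phosphatase was screened at its optimum but the inhibitors are meant for other conditions. Some ligands do little, or even stimulate, in acid and yet inhibit at pH 8. This seasoning never leaves pH 5.0, so an alkaline screen could not rescue a useful additive.

Proceed with the ordinary follow-up:

1. Check that enzyme-free blanks were subtracted and that each rate was divided by the vehicle rate.
2. Run a dose series of both hits at pH 5.0, covering the levels permitted in the product.
3. Vary substrate and inhibitor together, and compare the competitive model, v = Vmax·S/[Km(1 + I/Ki) + S], with alternatives. S and I are the substrate and inhibitor concentrations.
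4. Confirm protection of the flavour enhancers in the seasoning itself, since the screening substrate is artificial.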